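Dear student,

A result can be steady merely because we keep obtaining it in the same way. In dim retinal images, fluorescence lifetimes come out longer when photons are pooled by cell than by small pixel neighbourhood, possibly because sparse counts lose the slow tail. Each method passes its fit checks. Only changing the method exposes how much depends on it.

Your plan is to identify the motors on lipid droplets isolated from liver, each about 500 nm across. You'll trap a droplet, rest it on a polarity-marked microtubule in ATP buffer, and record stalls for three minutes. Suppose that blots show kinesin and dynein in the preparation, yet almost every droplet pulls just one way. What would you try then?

Here too, one condition underlies every reading, and their agreement cannot test it. Orientation stands in for the pooling method, though the resemblance is only logical. Membrane-coated beads of this size often conceal one motor, probably because engaged motors and the coverslip restrict turning. I suspect that droplets might also, making you underestimate how many carry both.

Imagers can settle on one method, whereas you must vary orientation, since one-way stalls identify only the motors engaged. Lift the droplet clear, switch off the trap just long enough for it to tumble in view, and retest it on the same microtubule. Count placements as trials, allowing six active ones if directions are evenly split. If my suspicion is right, some droplets should reverse.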